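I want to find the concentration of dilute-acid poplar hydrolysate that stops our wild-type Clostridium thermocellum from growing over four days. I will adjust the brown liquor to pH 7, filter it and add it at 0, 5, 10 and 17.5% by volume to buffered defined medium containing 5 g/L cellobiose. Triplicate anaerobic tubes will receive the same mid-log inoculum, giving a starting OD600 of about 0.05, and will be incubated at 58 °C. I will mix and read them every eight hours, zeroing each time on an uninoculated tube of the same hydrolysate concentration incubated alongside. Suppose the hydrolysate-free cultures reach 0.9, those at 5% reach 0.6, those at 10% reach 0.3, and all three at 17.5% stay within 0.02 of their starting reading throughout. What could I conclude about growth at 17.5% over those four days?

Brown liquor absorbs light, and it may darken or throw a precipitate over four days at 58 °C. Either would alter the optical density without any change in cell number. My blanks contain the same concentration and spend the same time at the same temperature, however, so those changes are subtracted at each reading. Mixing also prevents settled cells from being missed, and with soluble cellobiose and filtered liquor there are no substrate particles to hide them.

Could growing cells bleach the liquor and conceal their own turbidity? An uninoculated blank would keep its colour, so any absorbance that the cells removed would be subtracted from their apparent growth. No great coincidence is required, because a slowly growing population could add turbidity and remove colour at similar rates, and triplicates would behave alike. Strong growth would still show, but weak growth in the darkest medium is exactly where I could be misled. The readings at 5% and 10% might be underestimates too.

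I rely on a small amount of experimental evidence, and not on that logic, for the fact that C. thermocellum can fade poplar liquor. The observation is only qualitative, so I need to measure it in my own batch.

I will read each mixed culture and its centrifuged supernatant against water, just after inoculation and at each later time, and take the difference as the cell density. Cell counts at the beginning and end will check any tube where that difference barely moves. From the readings as planned, I could report only that OD600 showed no net increase at 17.5% over four days, and that whether the cells grew remains unknown.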